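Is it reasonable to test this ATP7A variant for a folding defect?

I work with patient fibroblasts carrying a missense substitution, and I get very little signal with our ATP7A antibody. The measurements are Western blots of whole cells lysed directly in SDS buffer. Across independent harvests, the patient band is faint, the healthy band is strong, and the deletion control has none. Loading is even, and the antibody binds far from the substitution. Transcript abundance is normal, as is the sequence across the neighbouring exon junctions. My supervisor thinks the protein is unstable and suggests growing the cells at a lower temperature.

Yes, your supervisor's reading is the right one to pursue.

A weak ATP7A signal needs a different interpretation when it comes from immunofluorescence. The endogenous protein shows up mainly when it is packed into the trans-Golgi network, so dispersal can pass for loss. Your signal comes from whole-cell SDS lysates, which include the protein whichever compartment it occupied. Your faint band therefore reflects a reduced amount. You have also checked both transcript level and splicing, leaving instability as the leading explanation.

Here is how I would proceed.

1. Seed matched flasks of patient and healthy fibroblasts in the same medium, and grow some ATP7A-deleted cells as the specificity control.
2. Keep one set at 37 °C and move the other to 30 °C for the same period. Aim for similar confluence at harvest, since the cooler cells will grow more slowly.
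3. Lyse them as you have been doing, and run equal total protein from both temperatures on the same blot.
4. Measure the bands at an unsaturated exposure, and divide each by its lane's loading signal.
5. Compare the patient values at the two temperatures, using the healthy cells to judge any general effect of cooling. Repeat with independent cultures.

More variant protein at 30 °C supports a folding defect. If nothing changes, you still have reduced protein despite normal RNA, and instability remains possible, because cooling does not rescue every unstable protein.

If you also want to know whether the variant can transport copper, express its cDNA in yeast lacking Ccc2, with wild-type and empty-vector controls. Confirm expression, then score growth under iron limitation. Rescue shows activity in yeast, but it does not establish how much active protein the patient's cells contain or how he would respond to treatment.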